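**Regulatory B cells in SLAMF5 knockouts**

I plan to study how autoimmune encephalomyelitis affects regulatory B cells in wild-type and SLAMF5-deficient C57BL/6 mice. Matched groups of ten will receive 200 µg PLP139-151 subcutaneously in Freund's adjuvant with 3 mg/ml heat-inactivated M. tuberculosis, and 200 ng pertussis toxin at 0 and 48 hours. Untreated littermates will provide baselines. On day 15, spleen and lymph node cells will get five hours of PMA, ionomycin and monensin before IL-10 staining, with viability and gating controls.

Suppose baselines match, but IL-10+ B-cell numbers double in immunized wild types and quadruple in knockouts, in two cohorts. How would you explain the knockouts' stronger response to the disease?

Before I explain a response to disease, I need to check that these mice would have it. PLP139-151 is the standard encephalitogenic peptide for SJL mice, where it is presented by I-As. C57BL/6 mice carry I-Ab and respond poorly to it, and pertussis toxin does not repair that mismatch. I would expect little or no encephalomyelitis in the wild types. Deleting SLAMF5 does not change their MHC, so I would expect the same in the knockouts.

What else, then, separates immunized mice from their untreated littermates? They have received oil, killed mycobacteria and pertussis toxin. These cause strong inflammation, enlarge lymphoid organs and supply innate signals that expand IL-10-competent B cells. A twofold to fourfold rise in numbers is plausible from that alone, especially if total B-cell counts rise too.

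I might hope that the adjuvant effect cancels because both genotypes receive it. But it cancels only if they respond equally, and SLAMF5 is an immune regulatory receptor whose loss could change exactly that response. Matching baselines tell me only that the mice are alike at rest, and a second cohort repeats the same comparison. With disease probably absent, the adjuvant becomes my leading explanation.

So I would not call this a stronger response to the disease. Most likely, SLAMF5 deficiency increases the accumulation of IL-10-competent B cells after adjuvant and pertussis toxin, in mice that never developed encephalomyelitis. These data do not tell me whether that effect is intrinsic to B cells. I would check clinical scores and spinal cord histology, then repeat with MOG35-55, which suits C57BL/6 mice, including groups of both genotypes given adjuvant and pertussis toxin without peptide. I would report frequencies alongside numbers and attribute to autoimmunity only the difference beyond those controls.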